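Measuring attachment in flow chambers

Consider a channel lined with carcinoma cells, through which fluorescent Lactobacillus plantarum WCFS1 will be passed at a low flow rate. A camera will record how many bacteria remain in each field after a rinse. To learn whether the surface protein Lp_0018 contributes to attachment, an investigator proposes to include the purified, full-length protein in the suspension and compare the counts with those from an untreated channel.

A change of instrument does not alter what the reagent binds. Full-length Lp_0018 attaches to both the bacterium and the carcinoma cell and holds them together. In culture wells, 10 µg/ml produces an increase in adhesion of approximately ten- to thirtyfold. The size may differ under flow, but a protein that creates attachments cannot give a clean measure of blocking.

The appropriate competitor is the substrate-binding domain. Lacking the N-terminal region, it neither binds bacteria nor enhances adhesion. Verify that the preparation binds host cells and leaves intact bacteria unlabeled, and choose new boundaries if either check fails. Then run three channels containing the domain, the full-length protein or bovine serum albumin, each at 10 µg/ml. Keep bacterial density, flow rate, exposure and rinsing identical, and note any aggregates.

In wells, the domain lowers adhesion by between a quarter and two thirds on most carcinoma lines, although an individual line can be unaffected. An unchanged count therefore warrants trying a larger dose or a second line. If the domain channel holds reproducibly fewer bacteria than the albumin channel, advance Lp_0018 to deletion and complementation.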